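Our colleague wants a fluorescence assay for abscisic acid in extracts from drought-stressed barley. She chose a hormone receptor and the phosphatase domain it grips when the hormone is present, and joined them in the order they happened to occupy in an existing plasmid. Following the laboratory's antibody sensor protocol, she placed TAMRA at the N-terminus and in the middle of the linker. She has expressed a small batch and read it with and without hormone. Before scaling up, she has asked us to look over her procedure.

The procedure inherits two choices that should be revisited before she makes more protein.

The first is domain order. This sensor brightens when binding relieves quenching by tryptophans, which must come very close to the dye. The plasmid's history may have left the poorer quencher beside it.

The second is the linker dye. Two dyes help some antibody sensors, but in a bridged pair they may quench each other in both states. The protein then becomes darker and can respond less. Double amber suppression also lowers yield, but a larger batch would fix only that shortage.

We recommend rebuilding as follows.

1. Count each domain's tryptophans, check their accessibility in a structure, and put the richer domain first.
2. Use one amber codon in a short N-terminal tag, followed by about eight flexible residues. Join the domains with about fifteen flexible residues, and purify through a C-terminal tag to exclude truncated products.
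3. Start with ATTO520, keeping TAMRA as a comparison.
4. Record fluorescence without hormone (F0) and with saturating hormone (Fsat), and include a solvent control.
5. Record an equal sensor concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Calculate the ceiling, Fden/F0, and the fraction released, (Fsat − F0)/(Fden − F0).
6. For a ceiling near one, change the dye or its position. For a high ceiling with little release, work on release, perhaps by varying the spacer, since more quenchers would not address the problem.
7. Titrate the hormone and fit a four-parameter logistic curve to confirm saturation.

She should expect a modest signal and report Fsat/F0 as the response, never the ceiling. This advice comes from one other domain pair in buffer, and the mechanisms are inferred. She can test it by reading both singly labelled orders beside her existing batch, then checking the best in barley extract.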